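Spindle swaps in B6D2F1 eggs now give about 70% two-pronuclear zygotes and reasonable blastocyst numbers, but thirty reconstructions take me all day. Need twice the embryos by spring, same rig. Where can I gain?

Your best gain is probably in handling time, since improving on 70% two-pronuclear zygotes can't double your yield. Time one session by step, then try these in order:

- Work in batches of 10 to 15. Enucleate all the recipients, then collect and transfer karyoplasts, keeping cytochalasin exposure to about 20 to 30 minutes per batch.
- Overlap the waits. Manipulate the next batch while the previous one fuses and recovers in the incubator.
- Keep the rig busy. Prepare dishes and spare pipettes beforehand, and have a colleague collect, denude and wash eggs.
- If you electrofuse, switch to a brief karyoplast dip in HVJ-E, which eliminates alignment and pulsing.
- If your design allows, swap reciprocally, so each spindle removal supplies both a karyoplast and a cytoplast.
- If you use ICSI, do it in blocks, loading several sperm heads at once. Replace sticky pipettes immediately.
- With ICSI, also try injecting a few intact recipients first, then swapping spindles immediately using 2.5 µM cytochalasin B and HVJ-E. This removes the recovery wait, when eggs activated by transfer can resume meiosis without sperm. It may not help in every lab, so compare two-pronuclear rates for both orders within sessions.

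Avoid simply lengthening the day, because ageing eggs will cancel the gain. Collect at 13 to 14 hours after hCG and aim to fertilize by about 18. For an afternoon round, use a second group of females with later injections, ideally on a shifted light cycle.

Try 45 before 60, tracking blastocysts per rig hour and comparing first and last batches. If quality slips, add sessions or train a second operator, and vitrify embryos as you go if they're needed together.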